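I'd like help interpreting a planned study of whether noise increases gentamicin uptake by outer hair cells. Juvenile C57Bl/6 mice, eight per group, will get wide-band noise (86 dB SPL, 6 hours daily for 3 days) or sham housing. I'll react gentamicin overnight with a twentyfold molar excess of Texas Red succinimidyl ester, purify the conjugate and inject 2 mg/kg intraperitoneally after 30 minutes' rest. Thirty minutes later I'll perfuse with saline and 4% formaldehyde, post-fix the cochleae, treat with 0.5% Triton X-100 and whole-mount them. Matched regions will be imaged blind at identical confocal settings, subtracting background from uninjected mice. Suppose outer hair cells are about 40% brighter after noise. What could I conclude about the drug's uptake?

You could conclude that noise increases accumulation of this fluorescent material, but not of gentamicin itself.

Texas Red gentamicin is normally a useful tracer because it is made with gentamicin in excess, favouring one dye per molecule and preserving much of the positive charge. Your ratio is reversed. A twentyfold dye excess overnight will tend to acylate several amines, giving a bulky, hydrophobic product with little of the charge that drives entry through mechanotransduction channels. Removing free dye cannot fix that, and noise could affect this product's entry quite differently.

Remake it with excess gentamicin, confirm single labelling by mass spectrometry, and check the noise effect by immunostaining for unlabelled drug.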